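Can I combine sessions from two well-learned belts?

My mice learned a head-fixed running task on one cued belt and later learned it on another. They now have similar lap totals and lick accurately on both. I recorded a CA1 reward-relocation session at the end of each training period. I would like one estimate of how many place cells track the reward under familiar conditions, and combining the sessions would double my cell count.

Keep them apart. Equal practice does not erase which belt came second, and reward-tracking cells can remain dominant there. A pooled estimate might describe neither belt.

You already have the crucial comparison at matched experience. For each mouse and belt, report the proportions of reliable fields that stayed, followed the reward, or did neither. Extra following on the later belt points toward history, although you need controls retested on a single belt to exclude time and repeated relocation. Look before assuming anything, since this effect has limited support and is inconsistent between laboratories.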